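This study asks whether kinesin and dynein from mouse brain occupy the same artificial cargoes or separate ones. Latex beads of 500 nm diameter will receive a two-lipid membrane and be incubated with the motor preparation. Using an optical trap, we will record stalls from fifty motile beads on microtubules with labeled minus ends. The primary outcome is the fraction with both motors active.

Every bead will be reoriented between recordings, because repeated one-way stalls identify only the motors currently facing the track. The operator will raise it, let it tumble untrapped, and return it to its original microtubule. Each active placement counts as one trial, regardless of stall number. Beads stalling clearly in both directions are scored as carrying both. Otherwise, testing continues for n placements until pⁿ + (1−p)ⁿ falls below 0.05, with p estimated as the plus-ward share of one-way first placements. This stopping rule assumes comparable beads and independent orientations.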